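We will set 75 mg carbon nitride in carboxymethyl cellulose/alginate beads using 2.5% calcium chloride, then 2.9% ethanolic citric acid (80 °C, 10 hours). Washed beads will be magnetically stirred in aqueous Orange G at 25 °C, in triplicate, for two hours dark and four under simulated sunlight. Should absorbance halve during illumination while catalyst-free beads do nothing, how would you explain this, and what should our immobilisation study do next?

My first thought is that stirring could shed carbon nitride, which would then work in suspension while I credited the beads. How much would have to escape? Free powder is better lit and more accessible than embedded powder, but I would still need a substantial share of the 75 mg, roughly ten milligrams or more, to explain most of the loss. That should visibly cloud the liquid. Insoluble particles held in a gel set with calcium and then cured with citric acid should largely stay put for six hours at 25 °C, so I expect shedding to be minor.

Could it be adsorption instead? Orange G and the polymers are both anionic, and two dark hours should accommodate most of the limited uptake. The inactive catalyst-free beads also argue against both matrix uptake and direct photolysis.

I would therefore explain the halving as photocatalysis by immobilised carbon nitride, with photogenerated holes and reactive oxygen species attacking the azo chromophore. If first order, that corresponds to roughly 0.17 h⁻¹, although decolourisation does not establish mineralisation. Next I would recover, rinse and reuse the beads for about five cycles in fresh dye, tracking rate and bead integrity. Running 75 mg of free powder alongside would show how much activity immobilisation costs.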